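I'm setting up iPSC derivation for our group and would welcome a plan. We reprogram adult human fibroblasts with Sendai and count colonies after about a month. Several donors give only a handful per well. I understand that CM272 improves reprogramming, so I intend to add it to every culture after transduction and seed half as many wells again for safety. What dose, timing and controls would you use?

The most important change is to keep CM272 out of your Sendai production cultures, because the combination can yield no colonies at all. The drug triggers type I interferon response genes, and Sendai must replicate its RNA continuously to deliver the factors. CM272 only helps those factors bind chromatin, so if the vector is lost, there is nothing left to enhance. Your extra wells would probably fail with the rest.

1. Choose a route for each donor. Keep Sendai alone wherever its yield is workable. For poor donors, use episomal plasmids with CM272, or inducible lentivirus with CM272 if you can accept integration. Expect roughly three times that vector's untreated yield.
2. Size Sendai runs from untreated counts. If you need twenty colonies and usually get four per well, seed five wells plus a margin.
3. For the other routes, titrate from 200 nM for 48 hours. Look for lower H3K9me2 relative to total H3 with proliferation intact. Around 300 nM can cut growth by about half.
4. Treat after plasmid transfection, or for the 48 hours directly before doxycycline with lentivirus. Leave no gap, since the histone mark returns within two days. Do not borrow this pretreatment for Sendai, as washout is untested and antiviral genes will already be induced.
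5. Check the risk yourself if you still want the pairing. Evidence for the failure is limited, and interferon has not been proved responsible. Measure OAS1, MX1 and MX2 after treatment, and budget for zero colonies if they rise.
6. Keep that pilot to three drug wells and three vehicle wells. Follow vector RNA and viability for the first week. Declining RNA in healthy cells suggests antiviral restriction, whereas dying cells suggest toxicity.
7. Near day 30, divide colonies by cells seeded and compare with vehicle for the same donor and vector. Where the drug helps, colonies will be more numerous but will not appear sooner.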